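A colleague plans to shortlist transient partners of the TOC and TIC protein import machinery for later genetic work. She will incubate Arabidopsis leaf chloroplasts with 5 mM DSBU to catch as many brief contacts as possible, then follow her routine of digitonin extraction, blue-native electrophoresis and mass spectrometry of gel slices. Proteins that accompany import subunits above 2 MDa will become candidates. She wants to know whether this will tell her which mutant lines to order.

The shortlist depends on getting cross-linked assemblies into the gel, and this plan will recover very little. Digitonin works when DSBU is omitted or added after solubilization. When chloroplasts are treated first, signal dwindles with increasing dose, and her dose leaves no visible bands. Dodecyl maltoside (DDM) also yields little at that dose, and remains weak above 2 MDa at a lower one.

She should reduce the DSBU and switch to SDS, even though it ordinarily dissociates complexes. This provides more protein and cross-link identifications at an apparent 2–9 MDa than digitonin, DDM or Triton X-100. Support for that ordering is still narrow, so the procedure includes a check.

1. Incubate the isolated chloroplasts in 1 mM DSBU at room temperature for 2 hours, keeping some without cross-linker.
2. Solubilize a treated portion and the untreated control in 1% (w/v) SDS at room temperature for 20 minutes.
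3. Extract two more treated portions with digitonin and DDM, clear them, and only then add SDS.
4. Load everything on one large-pore gel, using 0.1% SDS in the cathode buffer and leaving Coomassie out of sample and buffer. This arrangement works, although others might serve equally well.
5. Analyze the slices even if staining is faint. Look for known import subunits migrating together and for linked peptides in the upper slices.
6. Compare the lanes. A DSBU-dependent surplus of high-mass material after direct SDS extraction favors improved recovery, while the same pattern from a mild extract suggests changed mobility.

She should describe masses as apparent, because unfolding and the running conditions may slow an import complex that has gained no partners. Nor should she reject a candidate simply for lacking a link, since even plentiful complexes can show none between subunits.

She should proceed with 1 mM DSBU and 1% SDS, and order mutants once co-migration and any detected links have been checked against these controls.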